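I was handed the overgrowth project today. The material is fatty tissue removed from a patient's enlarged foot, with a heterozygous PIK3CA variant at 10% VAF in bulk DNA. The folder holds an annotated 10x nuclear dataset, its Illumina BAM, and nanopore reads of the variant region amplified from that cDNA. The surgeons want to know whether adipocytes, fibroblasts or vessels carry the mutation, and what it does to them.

My first instinct is to match barcodes and trust the consensus, but that can greatly overcall mutants. If a molecule is a PCR chimera, deep sequencing would just reproduce it faithfully. That explanation is unproven, yet I still want separate evidence for each molecule, and the BAM can supply it.

I'll start by pulling out PIK3CA barcode and UMI pairs for the nuclei we kept. Variant-spanning long reads that match a pair become my strict set. My permissive set will require only the barcode. For each, I'll weight bases by quality to get one consensus per UMI, then pass each nucleus's UMIs to a Bayesian genotyper.

Next comes the arithmetic. With n molecules, I miss a balanced mutant allele with probability 0.5^n, so some reference-only nuclei will really be mutant. The called fraction should approach 2 × 0.10 × mean(1 − 0.5^n), or 10–20% of genotyped nuclei, allowing for sampling and uneven capture. If I get several times that, or calls in cells independently shown to be negative, I'll raise read and UMI support and look again.

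Which cells should be negative here? Immune cells are candidates, but they share a mesodermal origin with fat, and an early mutation could reach both. Even in cortical dysplasia, labs disagree about microglia, and strict mutant calls there warrant a DNA check before filtering. I'll give my macrophages the same treatment.

The decision that matters most is that only strict calls go into the surgeons' list of carrier types. If vessels yield few genotypes, they stay unresolved. Within established carriers, I'll use permissive calls for the mutant versus reference-only expression test, since I need the numbers, and verify the directions using strict calls.

This approach rests on little evidence, from another tissue, so I'll request joint DNA and RNA profiling for key findings. If PIK3CA is barely expressed, we need DNA genotyping from the outset.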